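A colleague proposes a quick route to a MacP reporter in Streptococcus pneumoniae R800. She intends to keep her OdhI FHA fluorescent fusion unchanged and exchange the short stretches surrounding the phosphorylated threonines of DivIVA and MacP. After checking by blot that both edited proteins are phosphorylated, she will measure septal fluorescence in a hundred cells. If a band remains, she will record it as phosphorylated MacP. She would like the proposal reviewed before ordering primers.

This proposal would put the wrong name on the band. With this sensor in this background, DivIVA still recruits after the exchange, although more weakly, and MacP recruits nothing detectable even though it is phosphorylated. Her blot and her images would both look reassuring.

The missing control is a phosphosite mutant. In the swapped strain, she should change the phosphoacceptor threonines to alanine in each protein separately, confirm by anti-phosphothreonine blot that the other remains phosphorylated, and image both mutants beside their parent and wild type. The band should largely vanish with the DivIVA mutation and change little with the MacP mutation.

Recruitment also involves residues outside the motif, at a predicted contact between a DivIVA helix and an FHA loop. The first thing to try for retargeting, still untested, is moving that surface onto MacP together with the motif. It would probably fail if DivIVA dominates through abundance or accessibility.

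I recommend dropping the motif-only construct, trying the combined transfer in cells lacking the DivIVA phosphosite, and accepting it only if MacP's own alanine mutation removes the signal.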